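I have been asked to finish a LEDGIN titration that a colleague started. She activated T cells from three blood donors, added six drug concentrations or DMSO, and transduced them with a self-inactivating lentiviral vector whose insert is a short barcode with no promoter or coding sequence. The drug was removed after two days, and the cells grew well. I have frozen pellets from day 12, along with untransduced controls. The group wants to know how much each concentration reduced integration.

My first thought is whether day 12 is too late. With a LEDGIN and an expressing HIV reporter, it could be. The drug leaves fewer proviruses, but also quieter ones, and dividing primary T cells that express viral genes appear to be outgrown. The DMSO culture then loses copies while treated cultures hold theirs, which can flatten or invert the curve. For that experiment I would want Alu-LTR qPCR around day 3 and again around day 7.

But what would these cells be expressing? The LTR promoter is disabled, and the insert has no promoter and encodes nothing. A provirus in the DMSO culture is already as quiet as one in a treated culture. There is no difference in vector expression for growth to select on, so the pellets I have will do. The wait even helps me, because twelve days of expansion will have diluted the unintegrated DNA.

I will go ahead in the ordinary way.

First, I will extract all the pellets together, including the untransduced ones, so that handling is uniform and I know my background.

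Second, I will measure a vector backbone target and a single-copy gene by qPCR, in triplicate and with standard curves. I will avoid the barcode itself, since it varies between molecules.

Third, I will calculate vector copies per cell as twice the vector count divided by the reference count. Any sample below the quantification limit will be reported as such.

Fourth, I will divide each treated value by that donor's DMSO value. One minus this ratio is the fractional inhibition of integration.

Finally, I will fit inhibition against log concentration for each donor and report the three IC50 values with their spread. I see no reason to request fresh blood or repeat the transduction for an earlier sample.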